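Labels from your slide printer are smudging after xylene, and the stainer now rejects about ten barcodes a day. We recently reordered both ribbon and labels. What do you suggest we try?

The likeliest cause is the new ribbon, since wax and wax/resin ribbons smear in xylene. You need full resin, matched to a xylene resistant label.

1. Compare both product codes and lot numbers with the previous order, in case something was substituted.
2. Print a few slides with each combination of old and new ribbon and labels. Put them through your usual xylene and alcohol steps, wipe with a gloved finger and scan them. Failure that follows the ribbon points to the ink, while failure that follows the labels points to their coating. If you have no old stock, request samples.
3. If the materials are correct, the resin may not be bonding. Clean the printhead with isopropanol, lower the speed and raise the darkness a step or two at a time. Stop before the barcode's elements start to thicken.
4. Look at freshly printed labels too. A white line in the same place on each suggests a dirty or damaged printhead.
5. If one lot still fails, quarantine it and send the supplier photographs with a request for replacement.

Meanwhile, use old stock or chemical resistant clear overlays, if your stainer accepts them, and pencil two identifiers on each slide so that it can be relabelled safely. Once it's fixed, mark both products as "no substitutions" and test each new lot before use.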